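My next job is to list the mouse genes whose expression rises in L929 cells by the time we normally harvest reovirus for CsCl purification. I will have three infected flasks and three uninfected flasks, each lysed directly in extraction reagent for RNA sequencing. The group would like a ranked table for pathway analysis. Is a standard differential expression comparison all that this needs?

The cells go straight from flask to lysis reagent, so none of these samples will ever be a gradient fraction. That settles which control I need.

Host reads become tricky when they come from a purified light band and someone wants to call them packaged. Uninfected L929 material gives such reads at that position too, even after organic extraction, CsCl and benzonase, which is why cargo searches need a mock gradient. My table will say only how expression differs between cultures. Cellular RNA is the very thing I am measuring, and the uninfected flasks already supply its baseline.

I will seed all six flasks together, give the controls the same medium changes, and harvest them at the same time. After checking RNA integrity, I will prepare the libraries in one batch. Then I will filter out weakly expressed genes, normalise the mouse counts and test infected against uninfected in edgeR, correcting for multiple testing.

I am going ahead with the six flasks as planned and will send the ranked table on for pathway analysis.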